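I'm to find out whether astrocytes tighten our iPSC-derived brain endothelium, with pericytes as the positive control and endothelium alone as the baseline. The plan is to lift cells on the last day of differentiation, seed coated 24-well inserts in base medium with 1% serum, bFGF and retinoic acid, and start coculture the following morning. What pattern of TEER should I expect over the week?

My baseline will have been stripped off one surface and dropped onto another just a day earlier. Cells don't ignore that sort of thing, and their useful functions often sag while they react. I'm reminded of primary vessel cells that express plasmids badly, probably because delivering DNA rouses their defences. They look like poor producers when the method may be holding them back.

For me, the method is replating and the output is resistance. What's known for these cells is that, seeded this way, they can peak at about half their potential and slide over the next few days, while pericytes restore them. So I could see a handsome doubling in my positive control that is entirely rescue. Astrocytes might do likewise, though that's only a suspicion.

I'll add 10 µM Y-27632 at seeding, although I associate ROCK inhibitor with thawing, and clear it from both compartments at 24 hours, before coculture. I then expect high, steady monocultures and perhaps no pericyte gain, which won't mean the assay has failed. I'll also seed a set without inhibitor. If astrocytes help only there, and only up to the protected baseline, I'll record their effect as rescue.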